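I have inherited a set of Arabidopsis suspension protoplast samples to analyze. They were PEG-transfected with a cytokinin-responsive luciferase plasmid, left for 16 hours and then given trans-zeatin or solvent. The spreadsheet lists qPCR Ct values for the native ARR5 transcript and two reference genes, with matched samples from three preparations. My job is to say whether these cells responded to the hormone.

Does the 16-hour wait matter here? It would if I were judging induction by light output. Luciferase made from the plasmid overnight raises the background and probably covers up most of the new signal. For that measurement, I would add luciferin around six hours after transfection and hormone an hour afterward.

But my numbers describe an endogenous transcript. Stored luciferase contributes nothing to an ARR5 Ct value, and the cells' own cytokinin targets remain inducible after a night's rest. I can use these samples as they are.

I will check the negative controls, primer efficiencies and stability of the references. For each sample, I will subtract the mean reference Ct from the ARR5 Ct to get ΔCt. Subtracting the matched solvent ΔCt from the treated ΔCt gives ΔΔCt, and fold change is 2^(−ΔΔCt), provided amplification is close to doubling each cycle. I will show all three preparations and calculate uncertainty on the Ct scale. A consistent rise will mean that the cells responded.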